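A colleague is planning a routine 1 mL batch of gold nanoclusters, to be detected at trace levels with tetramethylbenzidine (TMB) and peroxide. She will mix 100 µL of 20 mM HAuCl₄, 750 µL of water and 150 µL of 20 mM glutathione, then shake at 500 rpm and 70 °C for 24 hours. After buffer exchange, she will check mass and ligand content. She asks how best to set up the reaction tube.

Bring the mixture to pH 10 before heating, by cutting the water to 736 µL and adding 14 µL of 1 M NaOH after the glutathione. Her present mixture would be near pH 2, which gives clusters about 30 times slower at oxidising TMB. Her checks would miss this, since both products are similar in mass and ligand content. Heating and cleanup can stay as planned. Either product loses activity in a neutral assay, so she should add the base to the synthesis and run the colour reaction at pH 3.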